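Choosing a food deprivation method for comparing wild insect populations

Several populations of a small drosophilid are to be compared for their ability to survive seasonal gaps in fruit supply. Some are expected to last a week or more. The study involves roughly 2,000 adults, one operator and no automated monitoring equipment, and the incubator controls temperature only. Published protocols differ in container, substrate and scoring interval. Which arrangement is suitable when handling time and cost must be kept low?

Use standard plastic fly vials containing 7 to 10 mL of 1% agar in plain water, kept in humid boxes and scored by eye every 12 hours. Agar supplies water cheaply without usable food. Avoid making it in saline or PBS, because salt can kill flies before they starve.

Twenty adults of one sex per vial gives about 100 vials and needs a litre of agar or less per change. Aim for at least five vials per population and sex. Close them with foam plugs and stand them in loosely lidded boxes with wet towels, away from the fan, with a cheap hygrometer inside. Choose a temperature that suits the species, typically 20 to 25 °C, and add an LED on a 12-hour timer.

Rear the populations for two generations under common conditions at controlled density if the aim is to compare inherited differences. Use adults of matched mating status, about four to six days old, and allow two days on food after anaesthesia. Two or three staggered blocks, each containing every population and starting at the same hour, keep the work manageable.

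Code the vials, mix populations within boxes and rotate the boxes at each check. Record cumulative deaths without opening the vials, tapping to confirm them, which should take about an hour for the full set. Tip survivors onto fresh agar every three days, or sooner if it shrinks or grows mould, and censor escapes. Analyse survival with vial as a random effect, since flies sharing a vial are not independent.

Daily scoring is adequate if all populations last around a week and differences of a few hours are unimportant. Water-soaked cotton plugs are a reasonable substitute where agar cannot be prepared, but need rewetting. Individual tubes are worthwhile only if survival must be linked to each fly's size.

Pilot a few vials first, including some without any water. Those flies should die much sooner, confirming that the agar is supplying moisture. Water agar is sufficient for comparing populations, but survival times depend on the medium. If you also need to know how long reserves can last, pilot 2% agar with only the salts, trace metals and buffer of the holidic (chemically defined) diet. D. melanogaster can last longer on this than on PBS, though any gain over water agar or in other species is uncertain.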